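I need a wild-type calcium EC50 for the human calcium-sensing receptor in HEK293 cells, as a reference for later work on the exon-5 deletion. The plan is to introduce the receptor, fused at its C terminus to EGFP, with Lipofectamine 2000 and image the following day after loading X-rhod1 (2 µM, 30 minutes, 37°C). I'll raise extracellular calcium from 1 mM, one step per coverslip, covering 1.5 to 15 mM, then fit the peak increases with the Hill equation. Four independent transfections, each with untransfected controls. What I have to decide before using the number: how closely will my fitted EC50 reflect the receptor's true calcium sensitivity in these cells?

The EGFP adds about 27 kDa to the cytoplasmic end of the receptor, so could it disturb folding or Gq coupling? To shift the EC50 much, it would have to impede delivery to the surface or obstruct the intracellular loops and the start of the tail. Here it sits at the far end of a largely flexible tail of roughly 200 residues, folds independently, and lies across the membrane from the calcium-binding domain. This receptor generally tolerates C-terminal fusions well, and a modest loss of coupling would probably move the midpoint by about as much as ordinary differences between transfections. The deletion mutant, built in the same vector, will also carry the tag. I see no reason to change the construct.

The fitted EC50 should therefore be a good estimate of the receptor's functional calcium sensitivity in these cells. I expect roughly 3 to 5 mM, with a steep curve and a Hill coefficient of roughly 2 to 4. Responses should be small at 1.5 mM and level off by about 10 mM, so my range covers both ends. Using one step per coverslip avoids cumulative desensitisation, and untransfected cells should respond little.

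I'll measure peak ΔF/F₀ in EGFP-positive cells, fit each transfection separately, and average the four log EC50 values. That mean, converted back to millimolar and reported with its confidence interval, will be my wild-type reference for the exon-5 work.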